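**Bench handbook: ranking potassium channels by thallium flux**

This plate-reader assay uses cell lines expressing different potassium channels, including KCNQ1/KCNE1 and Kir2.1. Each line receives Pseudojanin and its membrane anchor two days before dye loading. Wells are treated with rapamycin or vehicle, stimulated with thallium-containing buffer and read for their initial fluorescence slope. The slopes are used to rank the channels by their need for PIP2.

Most people would start by dividing the rapamycin slope by the vehicle slope. However, vehicle wells also contain active phosphatase, which can shut down a very sensitive channel and wrongly send it to the bottom of the ranking.

1. Give parallel wells of every line phosphatase-dead Pseudojanin plus anchor. These supply a reference without added enzyme activity.
2. Match cell number, dye loading and transfection efficiency, since you cannot correct by capacitance here. Keep efficiency high, because untransfected cells dilute the effect.
3. Retain wells with weak flux, as they may be the most affected.
4. Subtract the slope of channel-free cells to remove background entry.
5. Using vehicle wells only, calculate basal inhibition = 1 − (mean active slope / mean dead slope). This is the essential step, because it exposes activity already lost.
6. If baselines agree, compare rapamycin responses with identically timed dead controls. Otherwise, report the shortfall, since the response covers only the remaining flux.

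The evidence comes from patch clamp and is mixed across labs, so check every line yourself.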